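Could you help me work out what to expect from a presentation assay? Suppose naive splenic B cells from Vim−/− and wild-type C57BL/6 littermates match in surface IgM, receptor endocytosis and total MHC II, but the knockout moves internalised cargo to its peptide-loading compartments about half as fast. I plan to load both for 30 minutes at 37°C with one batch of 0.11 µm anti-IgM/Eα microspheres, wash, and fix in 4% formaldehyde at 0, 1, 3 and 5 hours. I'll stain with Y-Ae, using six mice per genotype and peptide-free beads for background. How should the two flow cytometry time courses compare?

Y-Ae recognises Eα peptide bound to I-Ab, and C57BL/6 mice make I-Ab but no Eα of their own, so signal above your peptide-free beads should come from the cargo. With surface IgM, uptake and total MHC II matched, the main difference between genotypes is how quickly that cargo reaches the loading compartments.

One possible complication is that Eα peptide could detach and load directly onto surface MHC II, bypassing the slow step. To hide the difference, that route would have to supply most of the signal. With washed beads, a short pulse and surface MHC II largely occupied by stable peptides, it should be minor. Beads of 0.11 µm are readily internalised through the receptor, and substantial direct loading would show up as an early signal in both genotypes.

The other question is whether delivery is slow enough to affect the readout. If it took only a few minutes, while loading and export took hours, halving its speed would barely show. However, delivery to late compartments generally takes tens of minutes or more, so doubling that time should produce a lag that your sampling can detect. It need not halve the signal, because the subsequent steps also take time.

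I would expect both genotypes to be near background at time zero, allowing for a little presentation during the 30-minute load. Wild-type staining should start rising by about 1 hour and be clear at 3 to 5 hours. The knockout curve should rise later and lie below it, probably most clearly at 3 hours, with the gap persisting or narrowing at 5 hours as the wild type levels off. Compare background-subtracted median fluorescence across the time course. Your plan should show delayed presentation in the knockout, and any late catch-up would be consistent with slower trafficking.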